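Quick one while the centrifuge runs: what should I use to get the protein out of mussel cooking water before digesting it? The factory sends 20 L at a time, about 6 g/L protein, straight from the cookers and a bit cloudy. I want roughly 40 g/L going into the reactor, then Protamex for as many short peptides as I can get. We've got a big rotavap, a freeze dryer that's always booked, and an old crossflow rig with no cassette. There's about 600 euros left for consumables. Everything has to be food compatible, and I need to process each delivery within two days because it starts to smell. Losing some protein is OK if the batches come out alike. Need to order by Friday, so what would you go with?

I'd get a food-grade 10 kDa polyethersulfone membrane for the crossflow rig. Ultrafiltration lets the salt through, whereas the rotavap would concentrate it about sevenfold, slowing Protamex and making each digest depend on that day's salinity.

Send suppliers your holder model and pump capacity today, and ask for 0.1 to 0.3 m². Branded cassettes can exceed 600 euros, so also price a small spiral element with housing. Run the rig on water before ordering, and leave money for filter bags and cleaner.

For each delivery:

1. Chill it on arrival and keep it below about 8 °C.
2. Let it settle, then centrifuge or pass it through 25 and 5 µm bags, since fines clog the channels.
3. Concentrate to about 2 L at around 1 bar transmembrane pressure with brisk crossflow. Allow a working day, or longer with the smallest membrane.
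4. Wash with about three volumes of water, finishing at the same conductivity each time.
5. Drain, rinse the loop with a little water, assay the protein and adjust to 40 g/L. Freeze anything you can't digest that day.
6. Clean straight away with alkali, within the membrane's limits, and check that the water flux recovers.

You'll get 3 L at most, and probably much less, because some of that 6 g/L may be small peptides and free amino acids that pass through. Check that the rig can circulate such a small volume. If you can, spin a sample through a 10 kDa centrifugal filter before Friday, and order 3 to 5 kDa instead if too much escapes.

For Protamex, start at pH 7, 50 °C and 2% enzyme on protein for three to four hours, then inactivate at 90 °C for ten minutes.

If the rig fails, try precipitating at pH 4 to 4.5 with citric acid and centrifuging. It's cheap and leaves most salt behind, but test 100 mL first, as recovery from cooking water can be poor.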